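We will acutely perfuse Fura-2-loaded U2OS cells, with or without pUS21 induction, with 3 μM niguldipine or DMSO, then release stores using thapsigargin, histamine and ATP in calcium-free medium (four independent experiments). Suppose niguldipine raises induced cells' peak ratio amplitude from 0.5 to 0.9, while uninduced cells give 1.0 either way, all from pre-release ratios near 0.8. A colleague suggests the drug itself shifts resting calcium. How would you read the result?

Let's draw the four traces. All start near 0.8. Uninduced cells peak near 1.8 with or without drug, while induced cells peak near 1.3 with DMSO and 1.7 with niguldipine. With external calcium absent and reuptake blocked, those rises mainly report releasable stored calcium.

Now we try our colleague's idea. A shift in resting calcium could distort the amplitude, because we subtract the baseline and Fura-2 responds nonlinearly. But explaining a gain of 0.4 through subtraction would require a baseline displaced by roughly half its value. We measured that baseline, and it is about the same in every group. A general drug effect should also appear in uninduced cells, where neither baseline nor amplitude moves.

Could drug fluorescence or slower calcium clearance inflate the peak? Dihydropyridines can absorb and fluoresce under ultraviolet light, but a sizeable optical effect should alter resting ratios or the uninduced response. Slower clearance should likewise raise the uninduced peak. We would need dye saturation to conceal that, which is unlikely at a ratio only a little over twice the resting value.

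So we read this as niguldipine restoring most of the store release lost on pUS21 induction. The deficit falls from 0.5 to 0.1, a recovery of about 80%, and a shift in resting calcium does not explain it. That fits inhibition of a pUS21-dependent leak from the stores, although it does not by itself show direct binding. We would present the pre-release ratios beside the amplitudes to answer our colleague.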